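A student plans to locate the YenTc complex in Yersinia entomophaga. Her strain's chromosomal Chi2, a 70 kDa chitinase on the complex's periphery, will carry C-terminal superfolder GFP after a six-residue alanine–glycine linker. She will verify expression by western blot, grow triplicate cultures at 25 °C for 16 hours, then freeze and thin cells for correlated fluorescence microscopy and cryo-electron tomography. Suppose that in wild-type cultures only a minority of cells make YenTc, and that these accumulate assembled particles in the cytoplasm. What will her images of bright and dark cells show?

I first wonder whether the tag could prevent assembly or change release. To mislead her, it would have to exclude Chi2 from the complex or disrupt most particles. But Chi2 sits on the outside, superfolder GFP folds reliably, and the linker gives it some freedom, so serious interference seems unlikely. Expression from the native locus should also preserve the division between producers and non-producers. Comparing particles with those in untagged cells would confirm this.

Could brightness come from something other than complexes? Cleaved GFP would show on her western blot, while unassembled fusion would still mark the producing cells. It would limit how precisely fluorescence locates particles, but tomography supplies that detail. Thinning could also remove the particles from an occasional bright cell, although that should be uncommon if they accumulate throughout the cytoplasm.

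So I expect a minority of bright cells with cytoplasmic fluorescence, whose tomograms show many assembled YenTc particles, and a dark majority with few or none. GFP itself will be too small to distinguish in individual tomograms. Her plan should work as a way to select producing cells and locate the complex within them.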